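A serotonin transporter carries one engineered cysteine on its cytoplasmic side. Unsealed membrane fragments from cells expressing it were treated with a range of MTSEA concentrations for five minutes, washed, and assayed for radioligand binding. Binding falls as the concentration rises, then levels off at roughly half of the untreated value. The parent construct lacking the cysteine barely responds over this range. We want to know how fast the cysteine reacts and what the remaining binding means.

Start with the reaction. If a cysteine meets excess reagent at concentration C for time t, the fraction modified is f = 1 − exp(−kCt), where k is the rate constant. If modification removes a fraction E of a transporter's binding signal, the observed inhibition is I = E × f.

This assumes that C is the concentration at the cysteine. In whole cells, a cytoplasmic cysteine can see far less MTSEA than was added, even at millimolar doses. A small f then passes for a small E, and detergent must be titrated until it stops limiting inhibition while binding survives. Here, however, the fragments are unsealed. Their cytoplasmic face is already bathed in reagent, so no detergent titration is needed and the ordinary analysis applies.

1. Subtract nonspecific binding, measured with a saturating competitor, from every sample.

2. Calculate I = 1 − B/B₀, where B is specific binding after treatment and B₀ is specific binding in fragments handled identically without MTSEA.

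3. Compare the mutant with its parent. The parent barely responds, so the loss can be assigned to the engineered cysteine.

4. Fit I = E × [1 − exp(−kCt)]. At high concentrations f approaches one, so the plateau gives E.

5. Find the IC50, meaning the concentration that gives half of the plateau inhibition. At that point exp(−kt × IC50) = 1/2, and taking logarithms gives k = ln(2)/(t × IC50).

6. Enter 300 seconds for t and the IC50 in molar units to obtain k in M⁻¹ s⁻¹.

The plateau can be taken at face value: modified transporters give about half the normal binding at this radioligand concentration. That does not show that the residue touches the ligand, because modification can also affect binding from a distance.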